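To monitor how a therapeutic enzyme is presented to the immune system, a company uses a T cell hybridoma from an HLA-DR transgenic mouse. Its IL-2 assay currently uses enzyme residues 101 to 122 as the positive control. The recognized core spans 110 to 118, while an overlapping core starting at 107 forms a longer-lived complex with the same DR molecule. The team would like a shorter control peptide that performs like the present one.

**Where should the new peptide begin?**

It should begin at 110 − 4 = 106, with its flank and core left native. Beginning at 108 retains the familiar backbone contacts, but residues 106 and 107 may contribute severalfold to potency. Both length and side chains can matter, so glycines are an incomplete replacement.

**Should residue 107 be removed to eliminate the other register?**

It should stay unless removal demonstrably helps or the assay requires a single register. A longer-lived complex does not establish competition, and the same residue may support the desired register as part of its flank. Deleting it can therefore lose more activity than it frees.

**What would justify a shorter choice?**

Titrate the parent with peptides starting at 106, 107 and 108, and a control carrying glycines at 106 and 107. End all at 122 with identical terminal chemistry. Fit IL-2 = baseline + (maximum − baseline) × dose / (EC50 + dose), and require both EC50 and maximum to be preserved over repeats. This check matters because the four-residue default comes largely from one epitope on one mouse allele.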